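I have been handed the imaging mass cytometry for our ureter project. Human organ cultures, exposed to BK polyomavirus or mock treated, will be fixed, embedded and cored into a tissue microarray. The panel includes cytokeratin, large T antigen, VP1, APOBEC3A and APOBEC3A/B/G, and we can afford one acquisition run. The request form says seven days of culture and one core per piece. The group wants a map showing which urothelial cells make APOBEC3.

My first concern is the seven days. Metal tags change the detector, but I am still staining protein in quiescent urothelium, where APOBEC3 shows up with late cell damage and extrusion. Even a fortnight can give extensive large T antigen and VP1 with next to no APOBEC3. I could use our whole budget mapping tissue that has yet to react.

First, then, I will ask for infected and mock pieces to be fixed around day 21. Shedding should not empty the tissue of infected cells by then. Any spare pieces can provide a day 14 comparison.

Second, I will inspect ordinary sections before anyone punches a core. I need inclusions, dissolving nuclei and VP1-positive cells exiting an epithelium that is still continuous. Support for day 21 is slim, and our donors or virus stock may run differently, so this cheap check is worthwhile. Antigen without extrusion means a longer culture next time, if the mocks remain sound. A stripped epithelium means a shorter one.

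Third, a single blind core could miss the foci. I will screen several levels and sample extrusion sites, remote epithelium and mocks, noting that these selected regions cannot give a whole-tissue frequency. The array also needs a positive control to show that the conjugated antibodies work.

Fourth, I will classify cells as viral antigen-positive, antigen-negative neighbours or distant, and compare each class with mock. Gating on viral protein first would throw away most of the APOBEC3-positive cells.

Finally, I will read the two APOBEC3 channels together. Signal confined to the broader antibody only hints at APOBEC3B. I will report an absence only if late foci were captured and the control stained, and I will not claim that the map shows mutations or proves the neighbours free of virus.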